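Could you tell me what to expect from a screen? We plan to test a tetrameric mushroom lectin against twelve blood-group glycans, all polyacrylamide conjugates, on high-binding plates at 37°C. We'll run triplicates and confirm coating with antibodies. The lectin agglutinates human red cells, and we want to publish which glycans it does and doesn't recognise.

Every candidate will meet your lectin in the same artificial setting. Binding often depends on how the surroundings hold a partner, so a simplified version can fail where the real one works. The protein Bcl-xL, for instance, can stop inhibiting a calcium channel when its membrane anchor is removed, possibly because the anchor positions it. It still passes a folding test.

Your antibody check offers similarly limited comfort. It shows that the sugar is there, but your lectin may need it displayed differently. Expect a list that could be too short, although I can't predict whether any particular ligand will be missing.

A glycan can be negative on polyacrylamide and bind on albumin, possibly through better access. The evidence is thin, and doesn't make albumin generally superior, so order all twelve on both polyacrylamide and human serum albumin. Coat at about 10 µg/ml, titrate the lectin, and subtract each glycan-free carrier's signal. Run at 4°C as well, since weak binding may appear only in the cold, and check the pattern on phenotyped saliva. Report no detectable binding only when both carriers fail at both temperatures, the controls work, and the saliva doesn't contradict you.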